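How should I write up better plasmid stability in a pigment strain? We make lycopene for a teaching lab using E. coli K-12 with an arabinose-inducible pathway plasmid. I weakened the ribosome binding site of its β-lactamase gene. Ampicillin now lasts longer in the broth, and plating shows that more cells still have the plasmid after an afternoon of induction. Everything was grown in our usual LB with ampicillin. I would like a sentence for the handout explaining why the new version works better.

Most people would first write that less enzyme leaves more ampicillin, which holds back plasmid-free cells for longer. Your data cannot establish that, because the edit also lowered the cost of making the marker. That saving may matter even beside an expensive pigment pathway, and more replicates in ampicillin will never separate the two explanations.

Here is what will.

1. Grow both plasmids with and without ampicillin, each with and without arabinose, using independent starters. The induced cultures without ampicillin matter most. The uninduced ones show whether production drives the loss.

2. Sample at induction, every few hours and the next morning. By morning, plasmid-free cells may dominate both strains and conceal a real delay.

3. Calculate retention as colonies on ampicillin agar divided by colonies on plain agar, correcting for dilution. First confirm that your plates kill the empty host while letting each construct plate fully. A weakened marker may need 20 µg/mL, because 100 µg/mL can kill carriers.

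4. Subtract original retention from new retention at each time, separately for broth with and without drug. If the gains are similar, longer selection is not the explanation. If the gain shrinks or disappears without drug, selection has a role.

5. Measure how long the broth stays above the host's minimum inhibitory concentration, and compare that with your production period. Extrapolating from a half-life can mislead in either direction.

Should the gain persist, your handout could say, "The new plasmid is retained longer even without ampicillin, probably because its resistance marker costs less to make." Mention the slower drug breakdown separately, and measure pigment before claiming a better yield.

The evidence for this behavior is narrow and concerns T7 protein expression, with burden inferred. Treat burden as your leading hypothesis and let your own drug-free flasks show whether selection matters.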